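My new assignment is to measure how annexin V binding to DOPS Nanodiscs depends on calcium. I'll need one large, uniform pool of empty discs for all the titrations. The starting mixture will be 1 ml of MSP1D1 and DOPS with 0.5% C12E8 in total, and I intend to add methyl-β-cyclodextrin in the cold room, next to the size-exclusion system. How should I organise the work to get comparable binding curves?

The curves depend on the disc stock, so I should settle its preparation first. The cold room seems harmless because DOPS is fluid there. Yet fluidity doesn't ensure good assembly when cyclodextrin takes away C12E8, and DOPS gives fewer, less uniform empty discs when cool. I could run short of material, and a wider spread of sizes would make binding per disc harder to interpret.

I'll mix 33 DOPS per MSP1D1 and give the tube 5 minutes at 30 °C before starting. My detergent comes to 18.6 × 0.5 = 9.3 mM, so a one-to-one molar dose is 93 µl of 100 mM cyclodextrin. I'll mix that in immediately and hold the millilitre at 30 °C for 15 minutes.

Only then does it go cold, for a 20-minute spin at 100,000 × g and detergent-free size exclusion at 4 °C. Annexin is added afterwards, so it never experiences the warm step. I'll pool the centre of the disc peak and use the same concentration of that pool at every calcium level.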